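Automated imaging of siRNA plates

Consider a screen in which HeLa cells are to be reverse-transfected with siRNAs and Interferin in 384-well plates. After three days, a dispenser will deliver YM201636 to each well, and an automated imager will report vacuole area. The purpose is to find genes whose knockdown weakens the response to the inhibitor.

Dispensing straight into these wells risks false hits. By informal observation, YM201636 precipitates easily alongside transfection reagents, so lost drug could mimic resistance. Vacuolated controls do not certify the dose, because even 100 nM affects HeLa cells slightly within four hours.

Washing first works for transfected HeLa cultures, so carry it over to the plates. Program at least three complete-medium washes for all wells, then dispense inhibitor diluted in fresh, reagent-free medium. Review brightfield images for precipitate before ranking genes, and rerun affected wells.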